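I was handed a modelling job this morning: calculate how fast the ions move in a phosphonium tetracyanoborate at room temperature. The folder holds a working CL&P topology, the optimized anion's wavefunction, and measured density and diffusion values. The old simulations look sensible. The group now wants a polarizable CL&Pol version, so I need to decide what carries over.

The natural first move is to keep the customary CHELPG charges and attach Drudes. But polarization can then clump these anions and cut diffusion severalfold, however sensible the old runs look.

I will instead get atomic dipole moment corrected Hirshfeld charges from Multiwfn, average equivalent atoms, hold the sum at −1, and only then attach Drudes. I must also restrict Lennard-Jones well-depth scaling to cation–anion pairs, since scaling everything makes diffusion ten or more times too fast. The evidence is narrow, so I will check anion clustering and both measured properties myself.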